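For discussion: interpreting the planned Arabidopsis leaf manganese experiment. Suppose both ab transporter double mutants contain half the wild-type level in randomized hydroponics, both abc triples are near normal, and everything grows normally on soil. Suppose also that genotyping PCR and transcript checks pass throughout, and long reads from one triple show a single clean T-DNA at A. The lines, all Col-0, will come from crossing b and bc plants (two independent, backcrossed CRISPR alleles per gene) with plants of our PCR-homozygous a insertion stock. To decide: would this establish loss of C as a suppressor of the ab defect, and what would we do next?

Two independent, backcrossed alleles make CRISPR off-target effects at B or C an unlikely explanation, and randomization deals with position in the hydroponic system. Normal growth on soil also argues against general sickness. But the independence stops at A. Every line descends from one insertion stock, and PCR homozygosity tells you about that locus alone.

Insertion stocks can carry additional insertions, rearrangements or point mutations. Suppose yours carries one that lowers leaf manganese, perhaps by impairing root uptake. If both doubles inherit it and both triples lose it, you get exactly the proposed result, with correct genotypes and transcripts, even though C does nothing. That need not take much coincidence. Different stock plants used for the crosses could differ at the hidden locus. Alternatively, if it lies near C, selecting homozygous c would select the clean chromosome segment from the CRISPR parent in both triples, while the doubles remain free to inherit the lesion.

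The long reads do not exclude this, because they come from a triple, which is precisely the plant expected to be clean. The unexamined genomes are those with low manganese. I cannot say that such a lesion exists, but these results would not distinguish its loss from suppression. Sequencing a double might reveal a candidate, though it would still leave causation open.

So I would not yet call C a suppressor. Next, edit C directly in the two low-manganese double lines and compare the new triples with unedited siblings, which keeps any fixed background lesion in place. In parallel, complement those doubles with genomic A, to test whether the defect depends on the intended insertion.

If both manipulations restore manganese, you have good grounds for the suppression claim. If editing C does not, the original contrast probably came from inherited background, and you should map the low-manganese trait in the doubles. If editing C works but an expressed copy of A does not, C is suppressing something, and you need to identify that defect before attributing it to ab.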